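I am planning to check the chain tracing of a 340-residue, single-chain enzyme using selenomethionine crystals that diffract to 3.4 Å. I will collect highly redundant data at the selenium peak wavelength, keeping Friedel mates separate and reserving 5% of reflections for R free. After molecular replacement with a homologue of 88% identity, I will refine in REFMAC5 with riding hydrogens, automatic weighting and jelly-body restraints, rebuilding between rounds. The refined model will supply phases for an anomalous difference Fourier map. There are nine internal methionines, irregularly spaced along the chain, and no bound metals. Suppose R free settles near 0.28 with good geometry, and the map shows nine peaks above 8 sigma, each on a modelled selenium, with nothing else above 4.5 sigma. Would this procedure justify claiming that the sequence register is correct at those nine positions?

At 3.4 Å, side-chain density is often too poor to fix the register, and a stretch shifted by one residue can refine with good geometry and an R free near 0.28. A homologue of 88% identity makes such a shift less likely, though you could inherit one from it. Your claim therefore rests mainly on the selenium peaks.

The phases come from a model that already contains those seleniums, so could the map simply be returning what you built? Its amplitudes are the measured differences between Friedel mates, which depend on where the anomalous scatterers really are. The refinement you describe does not fit those differences, and the phases are dominated by some 2,700 protein atoms. A misplaced selenium would perturb them slightly, but would not create an 8 sigma peak for itself while erasing the true one. You would see a methionine without a peak and a strong peak elsewhere. Riding hydrogens, automatic weighting and jelly-body restraints do nothing to change that.

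Nor is there a plausible substitute for selenium. You have no bound metals, and sulfur scatters anomalously far more weakly at this wavelength. Noise will not produce nine peaks of that height on nine predicted sites. Radiation damage or incomplete incorporation would weaken peaks, and yours are all accounted for, with a clear gap down to 4.5 sigma.

That leaves the assignment of each peak to the right residue. A one-residue slip moves the alpha carbon about 3.8 Å and usually points the side chain in another direction, while strong peaks can be located much more precisely than the nominal resolution. A flexible side chain might occasionally compensate, but that is a remote possibility with good geometry and so close a homologue. The irregular spacing also prevents a larger shift from placing each methionine on its neighbour's peak.

Yes, I would go ahead as planned and make the claim with high confidence. It establishes the register at those nine positions, as you have worded it, while loops between them still depend on their own density.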